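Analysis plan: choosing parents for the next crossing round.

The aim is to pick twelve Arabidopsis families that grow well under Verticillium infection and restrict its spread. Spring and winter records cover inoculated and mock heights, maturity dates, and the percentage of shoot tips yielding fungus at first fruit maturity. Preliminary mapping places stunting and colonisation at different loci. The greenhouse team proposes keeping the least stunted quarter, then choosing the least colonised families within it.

Before discarding any family, we will establish whether the height cut would remove resistant material. Traits with different loci can still correlate through development time. If slow families are more stunted but less colonised, keeping the best-looking quarter mildly favours fungal spread.

1. For each family and season, we will calculate H as mean inoculated height over mean mock height, and C as percentage colonisation. D will be days to maturity in mock plants, since infection alters timing.

2. We will predict the indirect correlation as P = r(H,D) × r(C,D). Two values near −0.55 would give about +0.3, enough to bias the shortlist. Neither sign will be assumed.

3. We will estimate the remaining association as [r(H,C) − P] / √[(1 − r(H,D)²)(1 − r(C,D)²)], bootstrapping families for an interval. A value near zero would fit a developmental explanation, but would neither prove it nor make the height cut safe.

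4. We will rank all families separately for H and C within each season, because stunting ranks can reverse. Crosses will pair consistently low colonisation with consistently good height retention.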